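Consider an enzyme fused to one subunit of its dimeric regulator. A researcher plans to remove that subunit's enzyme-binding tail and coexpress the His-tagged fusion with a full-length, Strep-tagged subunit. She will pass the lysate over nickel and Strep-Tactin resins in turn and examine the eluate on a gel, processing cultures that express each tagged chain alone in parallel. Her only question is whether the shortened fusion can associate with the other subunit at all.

Tandem purification reports which chains are together at capture. A complex can separate afterwards, as tethered MglA–MglB partly does when its fused subunit loses the partner-binding region. Assigning subunit roles from rates therefore requires checking composition under assay conditions.

Here, however, association at capture is the whole question, and later separation would not change the answer. No incubation or mass measurement is needed. The researcher should run the two columns as planned and conclude that the chains associate if both are recovered together while neither single-tag control yields its chain in the final eluate.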